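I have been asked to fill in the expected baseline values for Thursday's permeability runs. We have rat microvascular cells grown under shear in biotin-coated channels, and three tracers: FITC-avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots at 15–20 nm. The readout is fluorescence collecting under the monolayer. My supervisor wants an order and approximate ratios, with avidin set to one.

Before sorting anything, I need to decide how each tracer gets across, because size only orders those on a common path. Both proteins squeeze through junctions, so I can put the heavier one at about a third of avidin.

Extending that trend would place the dots last, and I would probably be wrong by over an order of magnitude. They appear to cross the cell bodies, escaping the junctional sieve and using much more area. Their coating might explain that, though it is unproven. I will enter dots at about four, avidin at one and phycoerythrin-NeutrAvidin at a third.

On Thursday I will test this with P = (dI/dt)(V/A)/I₀, taking the captured-signal slope and luminal intensity from one segment, with V/A its volume over wall area. I also want deposits overlaid on borders and nuclei to see whether the dots really lie diffusely.

My dot entry needs the label "apparent" until a biotin-free channel rules out simple retention in cells. The evidence covers just one formulation, so ours could differ.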